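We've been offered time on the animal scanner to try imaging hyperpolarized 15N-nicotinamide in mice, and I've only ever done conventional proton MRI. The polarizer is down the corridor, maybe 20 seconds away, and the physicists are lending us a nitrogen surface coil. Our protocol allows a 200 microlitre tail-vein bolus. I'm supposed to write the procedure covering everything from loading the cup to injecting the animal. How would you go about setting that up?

I'd build the procedure around a phantom rehearsal, because ring-labelled nicotinamide can lose nearly all its polarization in neutral water at low field, probably through proton exchange. Plan to transfer it at pH 12 to 13 in ordinary water, since D2O won't help, and neutralize it right at the scanner. Results vary between labs, so compare pH values on the phantom, with and without a magnetic carrier. If your label is on the amide, it needs D2O and will probably decay too quickly in blood.

Start with about 100 microlitres of 1.5 to 2 M nicotinamide in water and glycerol with 15 to 30 mM trityl, checking that it freezes clear. Keep base out of this stock, as it hydrolyzes nicotinamide. Load the cup, have the physicists find the 15N microwave frequency, and allow two to three hours for build-up.

Meanwhile, anaesthetize the mouse with isoflurane, cannulate the tail, and monitor breathing and temperature. Localize and shim on protons, then calibrate nitrogen frequency and power on a concentrated labelled phantom.

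Dissolve in about 4 mL of 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. This gives roughly 40 mM nicotinamide. The solution is caustic, so mix thoroughly with pre-titrated acid before injecting. Do this quickly and close to the bore, since a few seconds in the stray field can cost most of the signal. Use mock runs to confirm pH 12 to 13 on arrival, then pH 7 to 8, near-isotonicity and 37 °C after mixing, and check that your protocol covers the dose, buffer and radical.

Start unlocalized spectra before injecting, using 10 to 15 degree pulses every two seconds. Give the 200 microlitres over about ten seconds, counting the flush within your limit. Book animals only once a full-speed phantom run, including neutralization, gives strong signal.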